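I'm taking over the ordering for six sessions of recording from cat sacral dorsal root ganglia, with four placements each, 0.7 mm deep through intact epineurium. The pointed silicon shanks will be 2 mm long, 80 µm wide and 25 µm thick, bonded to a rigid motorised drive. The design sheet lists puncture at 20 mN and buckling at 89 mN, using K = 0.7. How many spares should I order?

Breakage from hand tremor would normally be my first thought, but the motorised drive removes that.

A spare count presumes that failures are occasional accidents, and here that rests on a bulging, movable target serving as a fixed pivot. A thin beam under compression is only as dependable as its end restraints. Let the pivot slide, and the beam acts as though it were nearly three times longer, with an eighth of the capacity.

The ganglion is my pivot, and it is an unreliable one, probably because points skid on the sheath or the tissue shifts beneath them. At worst, 89 mN becomes 11 mN, below the puncture force. Shanks with this sort of paper margin buckle in a substantial share of attempts on excised ganglia, and I suspect breathing won't help. If I budgeted only for accidents, we could run out before the last session.

So the design has to change before I count anything. I'll set K = 2, for a free tip, as the starting point. Carrying 20 mN then needs 31 µm of thickness, where pinning suggests 15 µm, and that is before updating the force for the thicker section or adding a margin. Since we only go 0.7 mm deep, I'd rather stay at 25 µm and request a 1 mm shank, which carries about 43 mN. I'll try a few repeatedly on fresh ganglia at our working angles, with force and video, and set the number of spares from how those perform.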